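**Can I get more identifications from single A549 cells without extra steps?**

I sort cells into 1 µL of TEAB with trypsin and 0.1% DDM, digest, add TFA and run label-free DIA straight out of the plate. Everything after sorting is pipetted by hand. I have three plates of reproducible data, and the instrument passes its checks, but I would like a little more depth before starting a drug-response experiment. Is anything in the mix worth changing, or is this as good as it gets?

**Best answer**

Leaving out reduction and alkylation, as you have, is the usual way to keep handling down, but it costs you nearly all your cysteine peptides. They stay tied up in disulfides or oxidize, and the search never recognizes them.

Put DTT in the mix you already make, and carry on without an alkylating agent. Your samples go straight from digestion into acid, which keeps the freed thiols from readily reoxidizing. Try these starting conditions:

1. Make up 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM in 100 mM TEAB, pH 8.5, just before use.
2. Collect one cell per 1 µL, seal well and give it two hours at 50 °C.
3. Add 3 µL of 0.5% TFA right away, aiming for roughly pH 2. Chill the plate and inject from it.
4. **Untick fixed carbamidomethylation.** It is often on by default, and it will make the DTT appear useless.

You might see something like 15–20% more precursors and 5–10% more proteins. The other changes are secondary: Lys-C trims missed cleavages, and the lower DDM can recover just as much while leaving less in your LC. Automated handling may help further if you can get access to it.

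Not everyone finds an improvement, so test this yourself. Spread cells of similar size over 0, 0.5, 1 and 2 mM DTT on a single plate and shuffle the run order. Leave out match-between-runs and multi-cell references, since borrowed identifications can mask the effect. Take the smallest dose where cysteine precursors stop climbing, provided totals and cleavage hold up.

If you get no cysteine peptides, look at the search first and the age of your DTT second. If they fade in later injections, check the acidity and how long the wells waited. Don't assume these plates will survive long storage. Finally, alkylate if you ever bring the peptides back to neutral or basic pH, and leave DTT out if you want native disulfides.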